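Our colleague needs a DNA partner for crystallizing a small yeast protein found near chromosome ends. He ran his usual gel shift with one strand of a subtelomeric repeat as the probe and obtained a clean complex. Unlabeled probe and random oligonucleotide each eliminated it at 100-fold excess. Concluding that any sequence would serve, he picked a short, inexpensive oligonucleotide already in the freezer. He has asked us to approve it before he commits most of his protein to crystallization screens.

The choice of DNA should wait, because this gel does not show that all sequences serve equally well. A poor ligand could give him crystals of free protein, or a structure lacking the contacts that explain recognition.

The largest gap is the complementary strand. It was never in the reaction, and a protein can bind one strand of a repeat far more tightly than the other. The competitor dose also hides differences. When protein is limiting and probe is saturating, the signal left is approximately 1/(1 + x/r), where x is fold excess and r is the ratio of competitor to probe dissociation constants (Kd). At his dose, a tenfold poorer ligand still removes about nine tenths of the band.

We recommend spending a little protein on surface plasmon resonance first.

1. Obtain biotinylated versions of both individual strands, the duplex, and scrambles with the same length and base content.
2. Include a series with increasing repeat counts in a constant overall length. One copy may be insufficient, and the start of the plateau will guide the crystallization construct.
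3. Load each DNA to about 60 response units. Run a blank and doubling protein concentrations from 50 to 800 nM, with three minutes of association and ten of dissociation. Extend the range as needed to span each Kd.
4. Fit R = Rmax × P/(Kd + P), where R is the equilibrium response, Rmax its maximum and P the protein concentration. Compare apparent Kd values as ratios, and give only lower bounds for binding too weak to fit.
5. Verify that any tag is inactive alone and that a binding-site mutant, if available, is impaired. Should the ranking conflict with the gel, repeat the shift using the best ligand, subsaturating protein and several competitor doses.

He should base his screens on the tightest binder. If the affinities all prove similar, choosing among these DNAs by convenience becomes reasonable.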